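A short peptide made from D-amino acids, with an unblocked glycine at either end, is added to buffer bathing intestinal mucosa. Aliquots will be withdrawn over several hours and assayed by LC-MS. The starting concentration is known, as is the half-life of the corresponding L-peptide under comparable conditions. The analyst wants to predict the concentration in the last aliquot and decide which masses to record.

Each cut removes one parent molecule. Well below enzyme saturation, cuts at the two ends add, so dC/dt = −(kN + kC)C. Integration gives C/C₀ = 2^(−t/h), where the half-life h is 0.693/(kN + kC).

Expecting an all-D peptide to persist amounts to setting both constants near zero. However, glycine has no stereocenter to invert, and adjacent D-residues may only slow its removal. If the summed rate roughly halves, then h ≈ 2hL, where hL is the L half-life, and:

C/C₀ ≈ 2^(−t/(2hL)).

After eight L half-lives, about 6% remains. Halving and doubling h gives 0.4% to 25%, so calibration should reach 1% or lower.

The share of first cuts at the N-terminus is kN/(kN + kC). Unequal slowing can therefore change the dominant product, so record both singly trimmed masses and the doubly trimmed one.

The twofold factor is empirical, with sparse and conflicting support, and excludes protected ends. Test it by sampling within two predicted half-lives, confirming fragment formation and a straight ln C plot, and computing h = −0.693/slope.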